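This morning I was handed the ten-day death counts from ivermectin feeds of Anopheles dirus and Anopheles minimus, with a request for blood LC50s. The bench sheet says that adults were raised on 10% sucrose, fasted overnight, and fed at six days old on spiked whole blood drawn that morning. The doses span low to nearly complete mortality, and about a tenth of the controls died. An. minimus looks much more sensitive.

I will fit each species as usual, using mortality = b + (1 − b) × C^h / (LC50^h + C^h), with concentration C, baseline mortality b and slope h. I would hesitate if the meals had been plasma, which reduces killing in An. dirus and increases it in An. minimus. These females drank fresh whole blood, so that bias is absent. Prolonged vitamins can inflate the An. dirus LC50, but they received none. I can report both estimates with confidence intervals and read the difference between the colonies as it stands.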